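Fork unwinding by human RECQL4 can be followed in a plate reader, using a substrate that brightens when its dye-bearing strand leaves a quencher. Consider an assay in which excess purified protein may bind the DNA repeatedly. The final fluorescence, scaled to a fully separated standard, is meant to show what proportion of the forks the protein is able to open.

Starting every well with ATP could understate that proportion. The yeast relative Hrq1 opens about twice as much short fork when ATP comes first and DNA last. Whether RECQL4 does likewise is an open question, so test it. Preincubate some wells with ATP and inject fork, and preincubate others with fork and inject ATP. Match the protein batch, final concentrations, and preincubation time and temperature. If ATP first is no better, retain DNA first and examine reannealing, inactive protein or ATP depletion. If it finishes higher, measure yields that way and report the order.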